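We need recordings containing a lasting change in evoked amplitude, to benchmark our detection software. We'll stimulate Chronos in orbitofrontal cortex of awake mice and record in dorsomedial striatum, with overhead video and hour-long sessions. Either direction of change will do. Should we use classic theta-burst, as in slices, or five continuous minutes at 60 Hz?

You're treating a manipulation as ground truth, so ask where it earned that status. A dependable effect in one preparation can be absent in another, and the measuring tool then takes the blame. If theta-burst's reputation from slices doesn't hold in your mice, your software will be scored as missing changes that never occurred.

Start with 60 Hz. In this awake pathway it can depress responses strongly for tens of minutes, while theta-burst and 5 Hz leave them about where controls are. The evidence is slender, and labs working on other pathways do get slice protocols to work, so verify it on your setup.

Collect test responses at 0.2 Hz for 30 minutes before and after induction, plus matched sessions without induction. Measure amplitudes independently of your software, and check the video, because mice speed up during this train and slow down afterward. Label the recordings as positives only once the depression clearly exceeds control drift.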